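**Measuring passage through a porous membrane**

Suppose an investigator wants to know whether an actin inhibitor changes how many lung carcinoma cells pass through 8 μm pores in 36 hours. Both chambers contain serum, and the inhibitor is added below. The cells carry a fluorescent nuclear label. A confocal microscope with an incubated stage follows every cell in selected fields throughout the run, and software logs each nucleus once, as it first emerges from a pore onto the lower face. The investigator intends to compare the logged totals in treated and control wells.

The comparison is sound as planned. To see why, consider when the lower face of a membrane gives an incomplete answer. In assays lasting one to three days with serum in both chambers, human carcinoma cells cross and then drop into the well beneath. A stain applied at the end shows only those still attached. Actin disruption raises the number on the well floor, and the final underside count can remain unchanged.

Here, however, each cell is recorded at the moment it comes through. A cell has to emerge before it can fall, so it is already in the total when it leaves the membrane. Its later attachment, survival and division have no influence on that record. If the inhibitor increases crossing, the log rises, and if it only loosens cells that have crossed, the log correctly shows no change in passage.

The investigator should therefore express the logged events per imaged area, average the fields within each well, and compare inhibitor with vehicle across independent experiments.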